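In membrane fractions from permeabilized fibroblasts, the antibody 14G6 blocks human BAK after pre-incubation on ice, but needs a warm pre-incubation, at 30 °C, to bind and block mouse BAK efficiently. Testing only on ice would therefore underestimate its effect on mouse BAK and could make it look human-specific, even with a working positive control.

BAK is a cell-death protein that permeabilizes mitochondria when triggered by an activator such as cBID. Because 14G6 binds human BAK before activation but not afterward, the antibody must go in first.

With soluble protein at 25 °C, 14G6 binds mouse BAK about 100-fold more weakly than human BAK, attaching more slowly and detaching faster. This likely explains the poor binding on ice, although the binding site on mouse BAK could instead be masked in cold membranes.

Either way, pre-incubate mouse BAK membranes with 14G6 at 30 °C before adding the activator. This gives efficient inhibition, though whether the block is complete isn't established. A starting point, borrowed from the ice protocol, is 0.1 mg/mL antibody (5 µg per 50 µL) for 30 minutes.

Ice remains right for 14G6 with human BAK membranes, and for asking whether an antibody works in a protocol that must stay cold.

Whether the effect extends to other species, other antibodies that recognize a protein's folded shape, or cold staining and immunoprecipitation of mouse BAK isn't established. Warming can itself activate a target, as 43 °C does for human BAK, so check before changing those protocols. For staining or immunoprecipitation, compare cold and warm binding to non-activated mouse BAK before reading a weak 14G6 signal as activation.

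For a blocking assay, pre-incubate matched samples on ice and at assay temperature (30 °C for BAK), using the same antibody dose and time. Then add the activator and assay them together. At both temperatures, include controls without antibody, without activator and without either, plus the species the antibody is known to block. Judge inhibition against the antibody-free sample from the same temperature.

1. If warming alone activates the target, repeat with a cooler or shorter step.
2. If both samples are blocked equally well, keep using ice.
3. If neither is blocked well, try a longer pre-incubation and then more antibody. Measure binding, for example by native gel shift, before calling the antibody non-reactive.
4. If the warm sample is blocked clearly better, adopt warm pre-incubation and state the temperature when reporting species reactivity.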